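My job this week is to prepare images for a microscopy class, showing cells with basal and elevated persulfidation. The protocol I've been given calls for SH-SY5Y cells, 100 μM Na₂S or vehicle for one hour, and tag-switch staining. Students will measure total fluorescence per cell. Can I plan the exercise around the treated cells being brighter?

I'd hesitate if this were a half-hour pulse in HEK293 cells read site by site, where sulfide salts measurably raise almost nothing. But I have SH-SY5Y cells, a full hour and an overall signal, and this treatment clearly raises that signal. I don't need another donor. Since results with the salts vary between labs, I'll confirm the difference against my vehicle coverslips before handing out the images. I'll stain both groups together, keep the microscope settings identical, and follow the Na₂S protocol as written.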